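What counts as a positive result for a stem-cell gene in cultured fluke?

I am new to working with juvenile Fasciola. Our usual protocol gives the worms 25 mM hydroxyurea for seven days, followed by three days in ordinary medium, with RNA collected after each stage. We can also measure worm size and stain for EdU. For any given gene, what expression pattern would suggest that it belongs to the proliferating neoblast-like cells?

Best answer: Most people would look for a dip followed by a rebound, taking renewed growth as proof of recovery. With your protocol, however, worms can enlarge while EdU-labelled nuclei stay scarce, so that rule can reject real neoblast genes.

Express EdU counts, neoblast markers and your gene relative to untreated worms of the same age at both stages. A positive falls with the markers and remains down while they and EdU do. Recovery has been little studied, so check it yourself, and demand rebound only at a dose where labelling demonstrably resumes.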